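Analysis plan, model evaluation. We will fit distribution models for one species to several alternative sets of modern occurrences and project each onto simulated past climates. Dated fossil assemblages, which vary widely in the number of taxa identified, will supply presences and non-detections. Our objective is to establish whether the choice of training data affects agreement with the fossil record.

Models will be compared on all sites and again at successive minimum species counts, with predictions held fixed. We will not rely on one supposedly clean subset. For hartebeest tested against Holocene African faunas, excluding species-poor sites reduces specificity, the true skill statistic (TSS) and AUC, tends to raise presence-focused scores, and preserves differences among training datasets. We treat a similar decline as possible in other systems.

Thresholds will maximise sensitivity plus specificity on modern data. Each fossil record will enter every time slice that its dates overlap. We will compute sensitivity, specificity, TSS, AUC and precision for the full set, then raise the minimum one species at a time, provisionally to eight. Site counts and prevalence will accompany each result, since filtering shrinks the sample and higher prevalence can raise precision without any model improvement.

The main table will show unfiltered and filtered scores together. We will call a difference between training sets robust to site selection when it persists across that table, whichever way the absolute scores move.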